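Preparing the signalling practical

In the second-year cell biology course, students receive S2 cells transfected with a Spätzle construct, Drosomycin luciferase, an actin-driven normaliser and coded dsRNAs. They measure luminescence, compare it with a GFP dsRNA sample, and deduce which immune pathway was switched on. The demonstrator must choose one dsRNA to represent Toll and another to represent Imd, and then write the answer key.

1. Represent Toll with MyD88, because silencing this adaptor removes most induction.
2. Represent Imd with a validated Kenny or Imd dsRNA, because these upstream components are dispensable here.
3. Avoid Relish as the unaffected sample. Despite its textbook assignment, it is needed alongside Dorsal for this Spätzle response, and students would wrongly conclude that both pathways were stimulated.
4. Rehearse with all these knockdowns, including Relish and Dorsal, before writing the key. Reports from different labs disagree, so check how the teaching stock behaves.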